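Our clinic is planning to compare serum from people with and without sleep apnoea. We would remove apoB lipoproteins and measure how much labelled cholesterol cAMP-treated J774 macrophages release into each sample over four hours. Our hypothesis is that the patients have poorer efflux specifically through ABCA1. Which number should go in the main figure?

Plot the gain produced by cAMP, which means also running each serum on untreated cells. The stimulated total includes release that needs no induction. With C57BL/6 mouse serum, cAMP supplies just two percentage points or less, at most around a fifth of the total. Human serum may give more, so use the gain you measure in your own samples. Run triplicates both ways, correct each condition with its serum-free blank, and subtract untreated from treated percent efflux. Compare participants on that ABCA1 proxy, and show both totals next to it.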